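When does a reaction actually stop? Often it outlasts the step for which it was wanted.

After the polymerase Dpo4 has copied DNA, the mixture is cooled so that a nuclease can clear away single-stranded primers. But the primers now pair, and the polymerase extends them into duplexes that the nuclease cannot digest. The polymerase must be removed beforehand.

Water extracts of dried blood spots can accumulate NAD+ during frozen storage, so that a deficient sample may read as normal. Enzymes that survived drying are probably converting related metabolites. Adding acetonitrile before freezing largely prevents the rise.

In each case, the protection has to be in place before the wait begins.

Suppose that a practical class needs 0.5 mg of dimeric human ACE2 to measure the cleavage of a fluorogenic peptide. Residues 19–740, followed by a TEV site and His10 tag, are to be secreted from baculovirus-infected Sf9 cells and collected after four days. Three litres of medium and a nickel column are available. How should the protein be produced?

Here the wait is the culture itself, and the enzyme still at work is ACE2. As a zinc carboxypeptidase it removes C-terminal residues, probably including its own tag. Although secretion is normal, tagged protein gives way to untagged protein, and the meagre nickel eluate suggests that expression has failed.

The earlier remedies need adapting, because this enzyme can be neither discarded nor permanently disabled. For a binding reagent, the choice would be T371W, which blocks the pocket, saves the tag and yields about 10 mg/L. The class needs activity, however, so keep the wild type and add 1 mM EDTA at infection. Expect 1 mg/L or less, and use all three litres. Load the filtered supernatant onto EDTA-resistant nickel resin, wash with 20 mM imidazole and elute with 300 mM. To restore activity, dilute out the EDTA and assay with 10 µM zinc chloride.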